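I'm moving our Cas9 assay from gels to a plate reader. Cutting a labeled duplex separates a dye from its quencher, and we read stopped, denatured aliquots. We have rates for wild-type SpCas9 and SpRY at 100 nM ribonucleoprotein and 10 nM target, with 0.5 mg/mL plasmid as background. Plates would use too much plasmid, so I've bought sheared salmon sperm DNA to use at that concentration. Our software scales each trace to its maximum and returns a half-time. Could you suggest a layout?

Give the first plate to separate dilution series of the two DNAs, and switch off that scaling. At your dose, salmon DNA may inhibit far more than plasmid. Wild-type can rise almost as promptly yet stop at roughly a fifth of the target, a loss that scaling erases. SpRY may never leave baseline.

1. Determine each enzyme's active fraction from the endpoint of a 1:1 reaction with target.
2. Assign wells to 0, 0.01, 0.05, 0.2 and 0.5 mg/mL of each DNA. Include uncut and fully cut standards in every background.
3. Add ribonucleoprotein to premixed DNAs, and stop aliquots from seconds to two hours.
4. Convert fluorescence to fraction cleaved with Y = (F − F_uncut)/(F_cut − F_uncut).
5. Fit Y = A(1 − exp(−kt)) with A free, adding a second phase if it is well defined. Report amplitudes beside rates, and flat traces as detection limits.

Run later plates at a dose where both enzymes give measurable product. These expectations rest on few DNA preparations, so let your own pilot set that dose.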